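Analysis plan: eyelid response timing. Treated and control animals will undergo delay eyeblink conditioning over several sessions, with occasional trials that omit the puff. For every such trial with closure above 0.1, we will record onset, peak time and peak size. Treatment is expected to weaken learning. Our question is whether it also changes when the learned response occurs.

The primary model, fitted separately to onset and peak time, will be `latency ~ group + amplitude + factor(session) + (1|animal) + (1|animal:session)`. Trial amplitude will not be centered within animals or groups. We include it because the threshold admits small spontaneous movements, whose greater share among weak learners can imitate faulty timing.

We will inspect amplitude against latency in each group for small events spread across the window. If amplitudes barely overlap, we will call the adjustment unreliable. Unadjusted results will appear alongside, because treatment could alter size and timing together.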